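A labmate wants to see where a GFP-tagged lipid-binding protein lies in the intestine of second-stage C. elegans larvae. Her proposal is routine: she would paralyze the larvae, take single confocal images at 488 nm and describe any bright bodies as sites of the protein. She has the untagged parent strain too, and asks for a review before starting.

She should first compare live larvae with larvae briefly fixed in 95°C water, because autofluorescent gut granules can pass for tagged bodies. In day-one adult hermaphrodites, this treatment removes most visible gut autofluorescence at 488 nm, though it dims or disrupts some reporters. The effect in larvae is not established.

She should image both strains, both ways, with identical acquisition and display settings, judging background in untagged larvae and GFP away from granules. If the pattern breaks up, she should stay live. If it survives and background falls, she should fix.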